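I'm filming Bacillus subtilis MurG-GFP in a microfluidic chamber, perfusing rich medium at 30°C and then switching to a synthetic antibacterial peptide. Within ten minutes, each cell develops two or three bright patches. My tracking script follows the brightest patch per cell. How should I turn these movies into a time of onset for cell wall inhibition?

Patch onset cannot give you that, because depolarization also gathers MurG into large foci by clustering fluid membrane domains. Track small foci and cytosolic fluorescence too. Perfuse references separately: valinomycin in 300 mM KCl, with a matched control, leaves small foci; vancomycin removes them; nisin also raises cytosolic signal. Compare early frames, since small foci dwindle even under valinomycin, and verify these qualitative patterns in your chamber. Check depolarization with DiSC3(5) and GFP-MinD. Time wall arrest by when unclustered, membrane-bound GFP-MreB stops moving between frames 30 seconds apart.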